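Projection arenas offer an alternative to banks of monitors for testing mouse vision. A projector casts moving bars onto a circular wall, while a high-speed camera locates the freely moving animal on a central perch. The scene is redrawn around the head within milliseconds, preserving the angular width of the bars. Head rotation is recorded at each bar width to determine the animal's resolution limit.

A limit measured at full redraw speed may understate what the mouse sees. Abrupt recentering swells the bars on one side like an approaching object, and the resulting flinch triggers further recentering. Slow this cycle deliberately by centering the scene on the mean head position over roughly 0.7 seconds, leaving bar rotation and scored head angles untouched. That duration is only a provisional guide. Watch live mice, lengthen the window until repeated bouts of shifting and flinching cease, and then hold it constant across groups.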